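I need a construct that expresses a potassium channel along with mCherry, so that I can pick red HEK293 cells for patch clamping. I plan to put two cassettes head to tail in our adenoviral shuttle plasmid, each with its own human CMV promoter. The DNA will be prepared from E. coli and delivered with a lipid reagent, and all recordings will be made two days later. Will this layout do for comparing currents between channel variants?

Two CMV promoters facing the same way make me think of gene loss in adenoviral vectors. In ChAd63 growing in HEK293 cells, a genome with two human CMV promoters rearranges, and even a human and simian pair can lose nearly all of the intervening gene within three passages. The equivalent here would be red cells with no channel, which would ruin my comparison.

But that loss happens while virus is being grown, and my DNA goes straight from bacteria into a two-day transfection. The backbone is called an adenoviral shuttle, and the cells are HEK293, yet at no stage do I rescue or passage a virus. Plasmids with duplicate human CMV promoters propagate stably in E. coli.

I therefore have no reason to bring in a different promoter or separate the cassettes. Keeping them together also helps, since I want the red signal to mark cells that received the channel. I'll clone the construct as drawn, verify it as I would any new plasmid, and book the rig.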